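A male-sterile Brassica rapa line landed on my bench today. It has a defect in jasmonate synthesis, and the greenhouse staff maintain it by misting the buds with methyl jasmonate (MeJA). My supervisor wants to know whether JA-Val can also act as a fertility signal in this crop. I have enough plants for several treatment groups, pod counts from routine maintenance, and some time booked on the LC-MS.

Before empty pods can tell me anything about JA-Val, I need to see JA-Ile, the known hormone, restore seed set by the same route. In jasmonate-deficient Arabidopsis, MeJA sprays work well, free JA works badly, and JA-Ile barely works at all. The likely reason is that polar, nonvolatile compounds miss the anthers while the buds are closed. That explanation is inferred from little evidence, and I must check whether Brassica behaves similarly.

First, I'll mist six or more plants per treatment every day for two weeks with 0.1% Tween-20 alone, 440 µM MeJA or 500 µM JA-Ile, borrowing the Arabidopsis doses. The MeJA plants go in another compartment because the vapor travels. If they stay sterile, I have to fix the experiment.

Second, if only MeJA works, I'll change the route. I wouldn't count on dipping or doubling the dose. Placing solution inside buds is worth trying, though unvalidated, as is switching to COI1 binding assays with several JAZ partners.

Third, once JA-Ile rescues repeatedly, I'll give JA-Val in exactly that way, keeping all three controls. I'll record how many plants respond and the pods on each, discounting stray pods that never recur.

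Fourth, I'll consider conversion, since JA released from JA-Val could become JA-Ile. Lacking a suitable Brassica line, I can compare Arabidopsis aos with aos gh3.10 jar1, which makes no detectable JA-Ile. Rescue of aos alone suggests conversion. Rescue of both suggests independence from JA-Ile in that species, although another metabolite could be responsible.

The LC-MS time goes to confirming that absence of JA-Ile, against extraction blanks and untreated aos. It cannot certify delivery, since whole flowers can hold normal hormone levels and remain sterile.

Finally, if JA-Ile works and JA-Val doesn't, I'll report JA-Val as less active or less well delivered. If neither works, the question stays open.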